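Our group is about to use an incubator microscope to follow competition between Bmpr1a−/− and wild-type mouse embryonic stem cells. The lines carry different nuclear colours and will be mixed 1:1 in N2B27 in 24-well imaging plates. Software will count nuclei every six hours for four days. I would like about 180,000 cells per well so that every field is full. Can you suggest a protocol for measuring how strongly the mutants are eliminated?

Plate fewer cells and photograph more fields. Wild-type cells eliminate this mutant less efficiently in crowded cultures, whichever instrument does the counting. Full fields could give you very precise measurements of competition that you have largely suppressed.

1. Scale by growth area. A workable start in a 12-well plate is 40,000 cells of each genotype. Your wells have about half that area, so use 20,000 of each, checking the manufacturer's dimensions. Treat this as a starting value rather than a proven optimum.
2. Bracket it with a series, because the density effect differs among labs and needs confirming on your plates. Seed 20,000, 40,000, 80,000 and 160,000 total cells, with three mixed wells at each level.
3. Seed monocultures of both lines at those same totals. Give all wells equal volumes of N2B27 and replace it daily.
4. Image fields spread across each well, and scale live nuclear counts to the whole well. Inspect the segmentation, since overlapping nuclei and bright debris can distort counts.
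5. Base the comparison on days three and four. Competition only emerges from day three, so similar early curves do not show escape.
6. Calculate mutant expansion as the live number divided by the number seeded. At each density, divide expansion in mixed wells by expansion in mutant-only wells. For this ratio, one means no detectable disadvantage and smaller values mean stronger elimination.

Plot the ratio against seeding density. An upward slope shows that crowding weakens elimination in your setup, though it does not reveal the cause. A flat line near one calls for checking differentiation, medium and a known loser. A line that stays low or slopes down lets you keep a convenient working density. With an upward slope, record your main films at a sparse setting that supports healthy monocultures, and add fields until you have enough nuclei.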